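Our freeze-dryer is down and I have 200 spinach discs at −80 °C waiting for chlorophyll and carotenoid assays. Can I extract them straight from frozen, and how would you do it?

Yes, extracting from frozen is standard. Just don't let the discs thaw before they're in solvent, as the pigments start degrading.

Work in dim light, in batches of about 24 held on dry ice. For a roughly 1 cm disc, bead-mill it frozen in a prechilled tube, add 1 mL of cold 80% acetone with a pinch of magnesium carbonate against acidity, and shake again. A chilled mortar also works. Spin for five minutes at about 12,000 g and 4 °C, re-extract until the pellet has no green left, and make the pooled extracts up to 5 mL.

Read the same day in glass or quartz at 470, 646.8 and 663.2 nm, subtracting the 750 nm reading for turbidity and diluting to keep absorbances around 0.2 to 0.8. Use Lichtenthaler's 1987 equations for 80% acetone. If you need polystyrene plates, which acetone attacks, use 95% ethanol with its own wavelengths and equations, and correct for path length. For individual carotenoids by HPLC, use pure acetone and filter.

Express results per disc area or frozen weight, since you won't have dry weights. Try a few spares first to settle the volume, and mix treatments across batches.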